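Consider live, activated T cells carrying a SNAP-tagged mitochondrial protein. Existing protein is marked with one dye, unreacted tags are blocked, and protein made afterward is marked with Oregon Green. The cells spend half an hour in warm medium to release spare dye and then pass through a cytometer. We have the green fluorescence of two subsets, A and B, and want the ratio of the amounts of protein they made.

Let S(t) be median fluorescence minus time-matched tag-negative background after t warm minutes. Mitophagy leaves a fraction R(t) of the starting signal, so S(t) = S(0)R(t). Therefore:

S_A(t)/S_B(t) = [S_A(0)/S_B(0)] × [R_A(t)/R_B(t)].

Equal timing cannot cancel the last factor when subsets clear label at different rates. It does equal one at t = 0, so wash cold and acquire immediately. This gives the best synthesis estimate, though earlier turnover still contributes. Measure R(t) separately in rewarmed aliquots with 20 nM bafilomycin A or vehicle. Better retention with the drug indicates lysosomal clearance.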